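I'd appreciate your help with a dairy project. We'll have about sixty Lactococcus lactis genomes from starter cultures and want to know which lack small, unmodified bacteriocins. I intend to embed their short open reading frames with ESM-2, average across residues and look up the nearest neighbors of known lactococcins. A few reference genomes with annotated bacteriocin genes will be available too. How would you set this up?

Let your reference genomes choose the distance measure. For microcins in whole E. coli genomes with mean-pooled ESM-1b, cosine can miss a true member whichever other microcin is queried, while Manhattan and Euclidean distance usually find it. Results differ between labs, though, and that advantage isn't established for your model or peptides.

Extract reading frames of 30–150 residues from all six frames of each reference, making sure the range covers your known precursors. Embed and average them without normalizing, which would make Euclidean and cosine rankings coincide.

For several queries q, rank every candidate x in ascending order by Σ|qᵢ − xᵢ|, by √Σ(qᵢ − xᵢ)² and by 1 − cosine similarity. Remove self-matches, and note where the annotated bacteriocins land against the entire genome.

If cosine is the only one to leave them outside the top five, use one of the other two. If it retrieves them just as reliably, keep it. If none works, go back over the extraction and embeddings before calling any starter negative. When a measure passes, run all sixty genomes with those exact settings.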